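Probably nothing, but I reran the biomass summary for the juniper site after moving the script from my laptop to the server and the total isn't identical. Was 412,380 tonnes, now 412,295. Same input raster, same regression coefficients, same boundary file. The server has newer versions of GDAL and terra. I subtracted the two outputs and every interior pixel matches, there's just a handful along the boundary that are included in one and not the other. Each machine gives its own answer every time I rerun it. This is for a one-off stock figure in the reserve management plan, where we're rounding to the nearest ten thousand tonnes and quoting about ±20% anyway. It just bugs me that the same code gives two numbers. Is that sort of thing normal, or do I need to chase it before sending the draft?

That's normal, and you can send the draft. The difference is 85 tonnes, or about 0.02%, and both totals round to 410,000 tonnes.

Your subtraction has already done the useful check. With identical interiors and repeatable results on each machine, the library versions are almost certainly making slightly different calls on pixels that straddle the boundary. Keep either result, and save the output of sessionInfo() and terra::gdal() alongside it so you know which setup produced the figure.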